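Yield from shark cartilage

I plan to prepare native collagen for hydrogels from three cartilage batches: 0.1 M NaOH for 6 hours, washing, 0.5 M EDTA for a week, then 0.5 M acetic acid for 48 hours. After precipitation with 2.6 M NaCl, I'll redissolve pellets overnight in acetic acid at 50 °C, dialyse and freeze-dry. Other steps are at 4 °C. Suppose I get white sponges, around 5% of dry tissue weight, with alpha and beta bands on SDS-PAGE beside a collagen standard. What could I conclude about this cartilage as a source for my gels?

Let's follow the triple helix through the procedure, since native gels depend on it. We might first worry about the long alkali, EDTA and acid exposures. At 4 °C, though, dilute NaOH mainly removes other proteins, EDTA removes mineral, and acetic acid dissolves collagen with its helix intact. We are roughly 25 to 30 degrees below melting, so little should unfold.

Now we put the redissolving temperature beside that melting point. Shark collagen in dilute acid melts at roughly 30 to 35 °C, and even mammalian collagen melts by about 40 °C. At 50 °C, unfolding takes minutes or less, while overnight gives us around a thousand minutes. Essentially all the helix will be lost. Cold dialysis won't rescue it, because separated chains mostly refold into short, misaligned helical stretches.

Would our checks notice? Gelatin also freeze-dries into a white sponge and weighs the same, about 50 mg per gram of dry tissue here. SDS-PAGE denatures both sample and standard, so alpha chains and crosslinked beta dimers appear either way, perhaps with some smearing from warm acid hydrolysis.

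We could therefore conclude that the cartilage yields about 5% collagen-derived material, but that material will be gelatin and won't tell us how well its native collagen gels. It may set when chilled, but it will melt on warming instead of forming fibrils. We should redissolve at 4 °C, allowing longer and spinning out any residue, then remeasure the yield. Circular dichroism or pepsin resistance, compared with a heated aliquot, and a neutral-pH fibril assay below the melting temperature would then establish suitability.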